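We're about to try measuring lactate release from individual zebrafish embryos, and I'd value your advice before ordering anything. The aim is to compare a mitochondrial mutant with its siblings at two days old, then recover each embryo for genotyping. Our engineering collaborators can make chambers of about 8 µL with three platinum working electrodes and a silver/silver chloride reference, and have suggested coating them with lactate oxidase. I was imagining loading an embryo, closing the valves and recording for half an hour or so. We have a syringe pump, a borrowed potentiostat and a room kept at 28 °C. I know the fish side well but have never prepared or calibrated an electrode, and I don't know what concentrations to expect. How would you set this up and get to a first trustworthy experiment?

I'd change the sealed half-hour recording first. An 8 µL chamber holds only about 2 nmol of oxygen, which a two-day embryo could exhaust in tens of minutes or less. Hypoxia would raise lactate and impair the oxygen-dependent sensor.

- Before ordering, incubate single embryos in 20 µL in humidified open wells for an hour and run Lactate-Glo. Release may be very low, and 80 pmol/h would give only 10 µM/h in your chamber.
- Ask for a gas-permeable lid and a reversible loading port. Start with five-minute pauses between flushes, checking oxygen with an optical sensor spot.
- Have your collaborators coat two electrodes with lactate oxidase in glutaraldehyde-crosslinked BSA over a polyphenylenediamine interference barrier, giving the third the same coating without enzyme for background subtraction.
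- Run at +0.6 V and calibrate from 1 to 100 µM before and after, with flow stopped, at 28 °C. Use HEPES-buffered E3 throughout, because chloride sets the reference potential.
- Dechorionate and rinse stage-matched embryos, keep any tricaine constant, and genotype afterwards.

Begin with empty chambers and wild types, using a mitochondrial inhibitor as a positive control. The electrodes detect enzyme-made peroxide, which could accumulate without flow and inflate apparent release. It may be negligible in short pauses, but hold a lactate standard for a full pause and check that the reading stays steady and the enzyme-free current small. If not, shorten the pauses or model the peroxide too. Multiply the blank-corrected slope in µM/h by chamber volume in µL for pmol/h. If release is undetectable, assay individual lysates, saving some for genotyping.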